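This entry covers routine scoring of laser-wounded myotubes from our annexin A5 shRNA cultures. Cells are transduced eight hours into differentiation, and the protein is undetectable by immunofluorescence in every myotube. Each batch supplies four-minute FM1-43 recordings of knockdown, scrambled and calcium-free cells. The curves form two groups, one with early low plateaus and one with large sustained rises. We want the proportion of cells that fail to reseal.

Score these batches directly from the dye curves.

1. Review the staining and plot all traces. Partial depletion can leave about half the curves unreadable, which calls for mapping cells on gridded glass and counting those missing an hour later. Our depletion is uniform and the curves separate, so that return visit is unnecessary.
2. Keep the present transduction timing, because removing annexin before differentiation can stop myoblasts fusing.
3. Set boundaries from that day's controls with and without calcium, because brightness depends on the imaging settings.
4. Call low plateaus repaired and large sustained rises unrepaired, since dye keeps entering an open wound.
5. Divide unrepaired cells by all wounded cells, and compare with scrambled controls across independent cultures, because cells in one dish share their preparation.
6. Confirm any defect with another shRNA or a rescue to exclude off-target effects.
7. File the overlaid curves with the result. Findings with this assay vary between labs, so check that the two groups stay distinct in each new batch.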